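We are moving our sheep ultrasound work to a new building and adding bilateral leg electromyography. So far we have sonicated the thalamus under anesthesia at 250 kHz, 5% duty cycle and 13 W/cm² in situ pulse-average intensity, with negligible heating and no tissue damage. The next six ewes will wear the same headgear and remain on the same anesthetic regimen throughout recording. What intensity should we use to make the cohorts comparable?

Keep 13 W/cm². Intensity needs adjusting animal by animal when sheep are sonicated awake, because settings that were uneventful under anesthesia can then provoke head shaking or sudden movement. Your ewes stay anesthetized throughout, so that concern does not apply, and cutting the dose would only spoil the comparison. Check the transducer calibration after the move, confirm targeting and coupling, and monitor anesthetic depth as usual. Then run your established pulse settings and compare each animal's muscle recordings with her own baseline.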